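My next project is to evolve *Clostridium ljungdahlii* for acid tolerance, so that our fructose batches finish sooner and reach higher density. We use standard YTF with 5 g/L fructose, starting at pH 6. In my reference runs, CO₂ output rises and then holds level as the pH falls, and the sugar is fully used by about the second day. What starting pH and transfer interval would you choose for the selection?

First establish whether acid is the obstacle. Unsupplemented YTF is iron-limited for this species, which produces just such a level rate with fructose still available. You could spend months selecting under the wrong constraint.

Divide one preculture between your current medium and medium containing 20 µM added iron(II), then track CO₂, fructose and OD. Iron should remove the plateau, cut batch time by around half and lift density considerably, though your ingredient lots may differ. If a plateau persists, try other nutrients, then pH control. Design any selection around the supplemented growth curve.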